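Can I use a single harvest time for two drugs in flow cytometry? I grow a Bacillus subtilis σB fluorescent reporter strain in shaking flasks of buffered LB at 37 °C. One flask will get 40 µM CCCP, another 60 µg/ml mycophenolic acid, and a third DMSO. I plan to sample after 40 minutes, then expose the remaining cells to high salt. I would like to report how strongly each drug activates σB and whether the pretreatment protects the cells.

Best answer: Give each drug its own schedule. Under microfluidic flow, your CCCP dose reaches half-maximal fluorescence in about 20 minutes and the response is transient. Your mycophenolic acid (MPA) dose takes about 190 minutes and the response persists. MPA is slow in bulk culture too, probably because it works by depleting guanine nucleotides, whereas CCCP blocks ATP production directly. At 40 minutes, MPA would look nearly inactive, and you would be salting cells that were not yet primed.

1. Start with uniformly exponential cultures and measure baseline fluorescence. Time zero is drug addition, since flasks have no tubing delay.
2. Run a pilot without salt. Sample CCCP every 5–10 minutes through its rise and fall. Sample MPA about every half hour for at least 10 hours.
3. Keep the density low by diluting into warm medium containing the same drug concentration. Entry into stationary phase activates σB by itself.
4. At each time, calculate (mean signal − baseline)/(maximum − baseline).
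5. For MPA, find where that fraction stays above roughly 0.9. Provisionally allow 6–8 hours, and err late. For CCCP, locate the brief peak precisely.
6. In the real experiment, average four to six closely spaced MPA samples on the plateau, confirm that they are flat, subtract baseline, and then add salt. Score and challenge the CCCP culture at its peak.
7. Include time-matched DMSO cultures and a ΔrsbP strain to test specificity. Record growth as well, because hours of nucleotide depletion could change survival independently of σB.

The step that matters most is waiting for the MPA plateau. Even three hours gets you only about halfway. The minute values come from one microfluidic setup, and 6–8 hours is an extrapolation, so trust your flask pilot over them. Effective CCCP doses can also be lower in flasks than under flow. Repeat the pilot whenever you change the dose.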